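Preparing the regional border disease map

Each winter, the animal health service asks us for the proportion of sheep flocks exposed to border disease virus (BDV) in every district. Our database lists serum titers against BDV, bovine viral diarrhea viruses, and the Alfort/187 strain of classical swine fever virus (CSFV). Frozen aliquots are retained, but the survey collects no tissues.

1. Before counting flocks, have positive aliquots retitrated in parallel, adding two genotype 2 CSFV strains and preferably the CSFV-related ovine pestivirus. Alfort/187 is genotype 1 and can miss that virus's antibodies, inflating BDV prevalence.
2. Count a flock as probable BDV only when its BDV titers consistently reach four times every other species' highest, because cross-reactions alone can outrank Alfort/187.
3. Map flocks favoring genotype 2 separately and notify the veterinary authority, as CSFV needs excluding.
4. Mark that category provisional until sequencing supports it, since its specificity remains unmeasured.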